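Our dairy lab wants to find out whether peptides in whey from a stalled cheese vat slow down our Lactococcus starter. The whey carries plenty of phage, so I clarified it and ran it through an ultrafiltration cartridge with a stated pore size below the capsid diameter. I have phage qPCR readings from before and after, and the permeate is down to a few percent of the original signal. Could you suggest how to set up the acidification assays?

A few percent of a heavy phage load is still a large inoculum. Pore ratings are nominal, so that signal may represent intact phage, which could stall your starter as thoroughly as untreated whey.

Pass the whey through successively tighter membranes. For each permeate, calculate copies per culture as concentration times added volume, and run plaque assays on your starter with whey and buffer controls. Use the largest cutoff that leaves no detectable infectivity at your working volume. Cutoffs established for other viruses may not transfer, so settle this before measuring acidification.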